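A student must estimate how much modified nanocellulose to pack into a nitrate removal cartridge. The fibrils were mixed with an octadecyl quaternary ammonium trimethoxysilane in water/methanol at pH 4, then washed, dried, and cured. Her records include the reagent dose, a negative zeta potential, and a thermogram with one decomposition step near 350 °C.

The usual calculation converts dose into exchange sites, wrongly assuming that the silane stayed. Retained silane equals silane added minus silane washed away. Condensation is slow at pH 4, so the reagent probably remains removable, and that difference approaches zero, consistent with her measurements. Curing cannot restore it. Condensation should therefore precede washing, which means reacting near pH 8 for 24 hours, then washing, drying, and curing. Self-condensation also implies some aggregates. She should confirm positive charge after ethanol washing, then divide the nitrate load by measured uptake per gram.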